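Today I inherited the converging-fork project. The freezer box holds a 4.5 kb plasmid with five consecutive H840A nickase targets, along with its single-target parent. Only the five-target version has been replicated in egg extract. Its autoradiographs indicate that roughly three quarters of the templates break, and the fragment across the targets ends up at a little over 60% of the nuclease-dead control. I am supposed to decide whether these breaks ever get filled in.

Each collapse leaves one broken daughter and one circular daughter, and the circle contributes signal without any break repair. The floor is therefore 1 − f/2, where f is the collapsed fraction. With f at 0.75, that is 62.5%, so these gels show no evidence of completion.

I cannot conclude that completion is impossible, though. Clustered Cas9 sites can themselves prevent it, perhaps because the protein remains on the DNA. The parent plasmid is the one I need, even though it will break less often.

I will add nickase ten minutes before licensing ends and keep the nuclease-dead control. From early uncut samples I will remeasure f as twice the linear signal divided by linear plus circular monomer. Two-hour samples get phenol–chloroform extraction to retain large products, then digestion and normalization to a control fragment and the control reaction. Should f be 0.3, I must beat 85%, after allowing for replication efficiency. That narrow, noisy margin calls for about six replicates.

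If it stays flat, I will try enzyme-free tandem nicks shielded by flanking Tet repressor before reporting a negative.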